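Dear student,

How could a useless treatment seem to rescue struggling cells? In developing fly wings, slow-growing Minute cells mixed with normal neighbours occupy more territory in females than in males, for unknown reasons. Collect mostly females in the treated group and you have an apparent rescue. Any group's average depends on who ends up in it, which brings me to your plan.

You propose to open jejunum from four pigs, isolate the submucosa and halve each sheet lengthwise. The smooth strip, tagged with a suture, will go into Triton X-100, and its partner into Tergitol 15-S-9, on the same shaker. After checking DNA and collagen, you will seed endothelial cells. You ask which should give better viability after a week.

Your groups come from different places in the sheet, so whatever distinguishes those places will be credited to the detergents. The partner strip will be largely wrinkled tissue, while your smooth strip resembles the female-rich sample. It starts with an advantage, also unexplained, of some 35 to 50 percentage points. I therefore expect Triton to appear the winner, although the limited evidence favours Tergitol within either region.

The two sides are different materials for these cells, however well their DNA and collagen agree. Fly workers must sort whole larvae, but you can make your comparison inside each animal. Separate smooth from wrinkled, then randomize pieces of each to both detergents. Read viability at day 7, and calculate the detergent difference region by region for every pig.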